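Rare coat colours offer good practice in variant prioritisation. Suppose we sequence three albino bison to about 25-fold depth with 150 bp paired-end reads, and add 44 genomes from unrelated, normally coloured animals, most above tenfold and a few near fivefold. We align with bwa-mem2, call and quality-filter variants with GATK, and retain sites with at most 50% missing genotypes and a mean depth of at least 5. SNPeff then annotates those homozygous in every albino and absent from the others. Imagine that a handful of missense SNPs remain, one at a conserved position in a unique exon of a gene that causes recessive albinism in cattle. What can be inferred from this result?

My first question is whether these genotypes are real, since the filters are permissive. At about 25-fold depth, a heterozygote would almost never yield only variant reads, and that would have to happen in all three albinos. Mismapping could produce a shared error, but 150 bp pairs should map well to a unique exon, and a systematic artefact ought to appear in the controls too.

The fivefold controls could conceal a carrier, since five reads miss one allele about 3% of the time, and some controls may be uncalled. Yet a normally coloured carrier is entirely compatible with recessive inheritance. Only a normally coloured homozygote would seriously hurt the case, and even a few reads would usually expose one. I would glance at the reads and call rate, but I don't expect miscalling to explain this result.

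I also wonder whether the SNP merely travels with the cause. If the albinos share an ancestor, they may share long homozygous segments, which could account for the other missense hits and include an overlooked regulatory or structural variant. That leaves room for doubt, but a conserved amino acid change in a known albinism gene is much likelier to be responsible than an unseen neighbour.

I infer that this SNP is a strong candidate and the probable cause of recessive albinism in these bison, with the others probably incidental. The result falls short of proof, so I would genotype relatives and further animals for segregation, and test the altered protein's function.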